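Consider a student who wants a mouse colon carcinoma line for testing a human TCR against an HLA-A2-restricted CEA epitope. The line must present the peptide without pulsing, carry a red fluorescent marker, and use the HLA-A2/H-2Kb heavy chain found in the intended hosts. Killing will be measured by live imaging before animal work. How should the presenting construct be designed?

The heavy chain is a splice of two proteins, whereas the customary designs were developed for intact ones. A design's record belongs to the context in which it was earned, and a new combination of domains can be inactive.

Here, custom suggests a single-chain trimer with mouse β2m and either Y84A or a disulfide trap. On this chimera, both can fail to trigger any response, by an unknown mechanism, and the student might discard a sound TCR.

The best-supported alternative comes from limited experience. Join the human β2m leader, epitope, a 15-residue glycine-serine linker without cysteine, mature human β2m, a 20-residue glycine-serine linker, and the anchored chimera with native Y84 and H74L. It is unknown whether the β2m or the groove choices restore recognition, so adopt them together. Then test against a matched irrelevant-epitope trimer, using T cells already shown to kill peptide-pulsed targets.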